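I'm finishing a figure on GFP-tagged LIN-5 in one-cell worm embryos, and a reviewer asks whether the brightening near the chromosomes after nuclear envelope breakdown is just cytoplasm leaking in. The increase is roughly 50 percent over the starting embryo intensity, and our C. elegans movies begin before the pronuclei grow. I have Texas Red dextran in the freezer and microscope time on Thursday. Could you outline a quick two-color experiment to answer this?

A quick ratio against that dextran could have you telling the reviewer that LIN-5 enters passively when it is really enriched. Dextran accumulates in the same region, with similar timing across sizes, and even modest accumulation would cancel much of your signal.

1. Order nonreactive rhodamine-labeled polyethylene glycol (PEG), which is not expected to accumulate. Try 40 kDa and confirm that intact pronuclei exclude it.
2. Inject gonads at least three hours before imaging.
3. Run PEG alone first, since its use here rests on little evidence. Spindle intensity should rise to about the cytoplasmic level and stop. Check that endpoint against separate embryos expressing free GFP.
4. Film LIN-5 with PEG, align on PEG entry, and exclude the centrosomes.
5. For each color, obtain N by dividing the spindle mean by the embryo mean from your earliest frames. Once PEG is steady, compute E = N_LIN-5/N_PEG.

Show the reviewer both curves and E. If E exceeds one, you can claim enrichment beyond leakage, but leave the question of specific binding open.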